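# Plasma meals skew ivermectin lethality in opposite directions in two *Anopheles* species

In ivermectin membrane-feeding assays, plasma looks like a sound substitute for whole blood: feeding rates and drug-free survival are similar. Yet at equal concentrations, spiked human plasma kills fewer *Anopheles dirus* than blood does at 7–11 nM, and more *An. minimus* at 1.3–2.0 nM. Drug-free controls cannot reveal this bias, and it isn't apparent in *An. dirus* at 4.5 nM.

The reversal is unexplained. One unproven possibility is that the species excrete different amounts of plasma-bound drug while feeding, though its concentration drops similarly in both when they take whole blood.

Diet also shifts the result. Keeping adults on multivitamin syrup until the pre-feed fast raises the *An. dirus* LC50 by about 70% over sucrose alone, with no detectable shift in *An. minimus*. Which part of that diet is responsible isn't established.

These findings cover ivermectin, one syrup and one colony per species. With other drugs, mosquitoes or samples from treated hosts, start from the steps below, but don't assume that the biases match or disappear.

1. **Stop any syrup at 48 hours.** Give 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose alone. This keeps the *An. dirus* LC50 close to its sucrose-only value. Early syrup may also lower control mortality, but sucrose alone remains reasonable if your controls survive well.

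2. **Feed fresh whole blood.** This avoids the plasma bias. Do not substitute previously frozen blood, as fewer than a fifth of *An. dirus* and almost no *An. minimus* feed on it.

3. **Spike the meal.** Diluting the DMSO stock in human AB-positive plasma in amber glass, then adding one part to 99 parts blood, works well. Expect concentrations to average within a tenth of target.

4. **Check any substitute before relying on stored samples.** Split one cohort between fresh blood and the substitute at the same final concentration near the LC50, with drug-free controls, and score ten-day mortality in three replicates. The first substitute to try is plasma frozen at collection and mixed with fresh, compatible red cells to a hematocrit of 0.45 for humans or 0.35 for cattle, though its equivalence to fresh blood isn't established. Its final concentration is plasma concentration × (1 − hematocrit).

Use fresh whole blood unless you have calibrated the substitute in the species you are testing, and never carry a plasma correction from one species to another.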